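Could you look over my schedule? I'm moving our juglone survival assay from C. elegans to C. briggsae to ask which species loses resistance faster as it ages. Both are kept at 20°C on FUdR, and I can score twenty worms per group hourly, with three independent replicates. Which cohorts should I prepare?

The natural first attempt is an old-to-day-1 survival ratio for each species. However, C. elegans can gain juglone resistance until roughly day 3, and day 12 adults can still outlast day 1 adults, so that ratio mixes gain with loss. Prepare days 1, 3, 5, 8 and 12 for both species, challenge them on one fresh plate batch, and compare declines from each species' own maximum. Check the rankings under heat and paraquat, because either exposure or defenses could differ. Pilot both species: C. elegans reports conflict, and C. briggsae may behave differently.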